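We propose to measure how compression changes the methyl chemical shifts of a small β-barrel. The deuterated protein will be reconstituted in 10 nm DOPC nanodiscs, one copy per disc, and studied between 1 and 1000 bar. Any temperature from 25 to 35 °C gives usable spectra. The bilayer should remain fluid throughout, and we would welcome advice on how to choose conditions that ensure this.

Review: One would normally consult the pure lipid's phase diagram, although your sample contains more than lipid. Estimates taken from a simpler system inherit its behaviour, and near a boundary they can put a sample on the wrong side. In DMPC discs, a small barrel moves gelation by about 600–650 bar, or roughly 10 °C, so supposedly gelled samples can be fluid.

For that mistake to occur, a transition must lie within reach. DOPC is unsaturated and melts near −17 °C, and 1000 bar raises that by no more than about 20 °C. Your entire range lies well inside the fluid region, where the ordinary diagram is a sound guide. Choose whichever temperature gives the sharpest spectra, run the pressure series, and report the bilayer as fluid.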